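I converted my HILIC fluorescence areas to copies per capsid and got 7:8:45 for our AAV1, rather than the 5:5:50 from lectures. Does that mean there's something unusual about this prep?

No, 7:8:45 is a believable result for AAV1. The textbook 5:5:50 is an approximate population average. Capsids assemble largely at random from the available VP proteins, so individual particles differ, and the average shifts with the construct and production system.

Before reporting it, I'd check three things:

1. Make sure you corrected for each protein's response. Intrinsic fluorescence comes mainly from tryptophan, and VP1 contains more than VP3, so raw areas overstate it. Divide each area by that protein's tryptophan count, then scale the results to total 60. This remains an estimate, because not every tryptophan fluoresces equally.

2. Look at the integration. VP1 and VP2 are small, often closely spaced peaks, and one copy is only 1.7% of the total, so baseline placement or a misassigned VP3 variant can easily move the answer. If they overlap on a heated amide column, some VP1 can be counted as VP2, so see whether the stronger retention near 25 °C separates them better for your serotype.

3. Confirm that VP3 is within the detector's linear range, since saturation inflates both minor proteins. Injecting half as much should give the same ratio.

If those hold, report it as an estimated average composition. The most useful comparison is an earlier lot from the same process, run in the same sequence. I'd only follow up with CE-SDS if this prep differs beyond normal assay variation or its potency has changed.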